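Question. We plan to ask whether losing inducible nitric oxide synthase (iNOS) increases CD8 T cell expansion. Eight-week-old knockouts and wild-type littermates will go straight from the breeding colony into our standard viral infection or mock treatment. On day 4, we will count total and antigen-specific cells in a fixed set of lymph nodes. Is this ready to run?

Model answer. One deletion is being used to explain a count that depends on several processes. If it disturbs two, one may receive all the credit. Mutating a protease's catalytic residues, for instance, can also destroy partner binding and falsely implicate cleavage.

Here the second process would be lymphocyte trapping. Irradiated iNOS knockouts given wild-type marrow can fail to trap cells in inflamed nodes, so that poor recruitment looks like poor expansion.

That defect, however, appears with irradiation, and these mice come straight from the colony. Intact knockouts' nodes swell normally. Run the plan as written, and read the specific counts as the effect of whole-body iNOS loss on expansion.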